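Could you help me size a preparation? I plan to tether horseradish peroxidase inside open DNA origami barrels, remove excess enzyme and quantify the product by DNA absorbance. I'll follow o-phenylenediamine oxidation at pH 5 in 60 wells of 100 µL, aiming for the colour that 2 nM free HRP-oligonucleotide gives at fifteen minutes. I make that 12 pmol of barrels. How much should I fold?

Hold off on the full preparation, because 12 pmol assumes that a barrel does the work of one free conjugate. Open tubes can deliver only about a fifth of that under your conditions, perhaps through poor loading or slower enzyme. Other labs see the opposite with other constructs: well-filled closed cages can reach around ten times free turnover with ABTS at pH 7.5. Let a small pilot set your scale.

1. Fold a little of your barrel with four capture strands, which in open tubes gives about triple the rate of one. Also fold a version with none.
2. Take both through loading and purification. Assay the version with none, and if it has appreciable activity, purify both again to remove stray enzyme.
3. On a single plate, include that control and loaded barrels at 0.2, 0.6, 2, 6, 20 and 80 nM. For the reference, mix 2 nM conjugate with fresh barrels lacking capture strands. Add enzyme-free blanks, and use your intended substrate, pH, salts and solvent throughout.
4. Record initial slopes and subtract the blank. Retain only concentrations over which the rate rises proportionally.
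5. Calculate r = (barrel slope ÷ barrel concentration) ÷ (reference slope ÷ 2 nM). This covers both occupancy and enzyme speed, so you needn't separate them.
6. Set the working concentration to 2 nM ÷ r, and confirm that it gives the colour you want at fifteen minutes.
7. Convert to material. You need 12 pmol ÷ r of purified barrels per run. If r were 0.25, that would be 48 pmol, and if you recovered half of what you folded, you would start with 96 pmol.

Should the order have to go in before the pilot, 60 pmol of purified barrels per run is a downside allowance, based on just one tube design. For the actual fold, divide 12 pmol by your measured r and your recovery fraction, then multiply by the number of runs.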